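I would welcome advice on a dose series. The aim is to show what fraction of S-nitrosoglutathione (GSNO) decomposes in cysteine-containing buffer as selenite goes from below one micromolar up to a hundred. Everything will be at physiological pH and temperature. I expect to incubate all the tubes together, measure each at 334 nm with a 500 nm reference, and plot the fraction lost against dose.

The customary endpoint treats whatever absorbance remains as unreacted GSNO, and that fails in the upper part of your series. At around 10 µM selenite and above, cysteine mixtures lose absorbance and then regain some as secondary products accumulate. At 10 µM, expect the trough near five minutes and a plateau by about fifteen. Your reference wavelength won't cancel this, so those doses would appear to decompose less GSNO than they do.

Follow each dose over time instead. Measure GSNO first, add selenite, start with cysteine, and acquire spectra at 30-second intervals for 30 minutes. Run selenite-free and GSNO-free controls as well, without assuming that the second can be subtracted. From each trace of A = A334 − A500, work out (A_start − A_min)/A_start.

Plot the values from 0.5–3 µM as extents for those doses, and inspect the traces between 3 and 10 µM, which cannot be presumed clear. Because products may contribute even at the trough, mark every rebounding dose as a lower bound and give the time of its minimum.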